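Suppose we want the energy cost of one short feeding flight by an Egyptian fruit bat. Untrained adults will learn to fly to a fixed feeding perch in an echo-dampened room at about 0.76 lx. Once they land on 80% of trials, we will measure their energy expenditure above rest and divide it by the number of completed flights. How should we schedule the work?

Begin with what enters the total. If N trials have success rate p, with successes costing S and misses costing M, then:

Energy per landing = [NpS + N(1 − p)M] / Np = S + M(1 − p)/p.

At 80% success, each landing carries a quarter of a miss. At 50%, it carries a whole one. The estimate therefore depends on p, and p depends on training history. Beginners at 0.76 lx fall short of 80% even after roughly 100 trials, whereas bats taught in the light quickly recover that rate after dimming.

The schedule follows. Teach at 28 lx until each bat achieves at least 80% on two consecutive days, add roughly 90 lit trials, then retrain to criterion at 0.76 lx with the perch unmoved.

Is this sure to work? In this setup you can expect about four landings in five, but no guarantee of clean flights, since repeated approaches become more common in dim light. Whether it works without the extra lit practice is unknown.

Schedule the full lit stage, and record misses and repeated approaches so you can account for their cost.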